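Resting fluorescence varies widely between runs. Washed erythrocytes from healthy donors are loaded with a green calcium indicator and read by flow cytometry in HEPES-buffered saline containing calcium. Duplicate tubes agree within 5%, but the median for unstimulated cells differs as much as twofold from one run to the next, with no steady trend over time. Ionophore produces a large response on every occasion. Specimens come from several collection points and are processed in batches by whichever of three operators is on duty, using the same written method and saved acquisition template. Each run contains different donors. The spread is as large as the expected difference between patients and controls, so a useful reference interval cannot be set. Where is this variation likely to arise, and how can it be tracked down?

The likeliest source is specimen history, meaning the anticoagulant, time and temperature between collection and loading, which will vary with site and batching. Red cells left a day or more in heparin or EDTA at room temperature can lose ATP and become leaky to calcium, raising resting fluorescence. Next come operator differences in cell density, dye handling and the wait before reading, followed by buffer or cytometer changes. Duplicates share all of these, and a large ionophore response doesn't prove equal loading. Donor differences are also possible, but shouldn't shift whole batches together.

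Start by plotting existing medians against specimen age, site, anticoagulant, operator and dye aliquot. If ionophore medians move in proportion to resting values, suspect loading or the instrument. If only resting values move, suspect specimen condition or background.

Then have all three operators independently process blood from the same three donors, fresh and after the longest usual delay, and repeat on two more days. Include unstained cells and fluorescent beads, since a saved template doesn't guarantee constant sensitivity. This separates storage, operator, donor and instrument effects.

If storage is responsible, fix the processing window and try citrate-phosphate-dextrose-adenine (CPDA) tubes at about 4°C, which keeps cells fueled and slows deterioration. This may not hold in every lab, so check stored against fresh blood on your cytometer. Otherwise, load counted cells with single-use dye aliquots on a timed schedule, or set gain to a bead target. Keep the buffer at pH 7.4 with 5 to 10 mM glucose to fuel the calcium pump. If variation persists, report background-subtracted results relative to recurring, identically handled reference donors and build the interval on that ratio.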